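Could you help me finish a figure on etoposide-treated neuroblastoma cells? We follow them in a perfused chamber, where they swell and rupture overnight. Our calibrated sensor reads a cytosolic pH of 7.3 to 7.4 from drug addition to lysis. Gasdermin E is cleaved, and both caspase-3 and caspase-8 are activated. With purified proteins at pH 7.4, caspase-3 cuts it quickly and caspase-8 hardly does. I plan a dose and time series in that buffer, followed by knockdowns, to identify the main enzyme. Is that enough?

Yes, your plan fits these cells. I would vary pH first if they acidified, because caspase-8 cleaves gasdermin E much more readily at 6.5 and, on preliminary evidence, can then bypass caspase-3. Your sensor stays at 7.3 to 7.4 through lysis, so your buffer already represents the conditions in which cleavage happens.

Keep that buffer and titrate each caspase against 2 µM substrate, starting around 100 nM and diluting caspase-3 until cleavage is partial. Take samples at 0, 30 and 120 minutes, with enzyme-free, inhibitor and D270A controls. Measure the fraction cleaved, f. Provided substrate is well below Km, estimate kcat/Km as −ln(1 − f)/(E × t), using active enzyme concentration E and incubation time t.

Next, knock down the two caspases one at a time and repeat the etoposide treatment. Both cut at Asp270, so band size will not separate them. Expect caspase-3 depletion to remove most of the fragment, since that is the established route in neutral cells. If it does, name caspase-3 as the main enzyme and give the pH in the legend.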